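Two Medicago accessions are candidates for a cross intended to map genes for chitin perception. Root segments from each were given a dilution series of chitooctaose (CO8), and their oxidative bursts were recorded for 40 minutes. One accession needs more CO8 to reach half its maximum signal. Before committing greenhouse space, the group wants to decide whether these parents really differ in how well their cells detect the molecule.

The decision depends on the concentration the cells experienced. Root chitinases remove CO8, and first-order loss gives dC/dt = −kC. Thus C(t) = C₀exp(−kt), with k = ln(2)/half-life. Averaging over a recording of length T gives:

Mean fraction remaining = (1 − exp(−kT))/(kT).

Medicago can destroy about half within 10 minutes, making the 40-minute average roughly one third. An accession that digests CO8 faster can therefore resemble one that perceives it poorly. Multiplying the EC50 by this fraction fails, because the burst occurs early and larger fragments retain activity. Instead, reduce k during exposure.

1. Rest 5 mm segments of each accession overnight in 200 µL water.
2. Apply fully dissolved 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes. Match pH and DMSO, ideally 0.1%, in uninhibited controls.
3. Substitute 200 µL containing CO8, 20 µM luminol and 10 µg/mL horseradish peroxidase, **with 1 mM acetazolamide still present in treated wells**. Enzyme secretion can continue, so k must be held down now. Record immediately for 40 minutes.
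4. Span both plateaus, starting with 0.1 nM to 10 µM, and subtract each series' zero-dose signal.
5. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with Hill coefficient h and independent maxima. Report all four EC50 values.
6. Track bath CO8 in every group, and inspect stock purity, by MALDI-TOF using 2,5-dihydroxybenzoic acid. Because the drug also inhibits carbonic anhydrases, check its effects on flg22 responses and on peroxide luminescence without tissue.

A gap that closes under protection points towards degradation. A gap that persists when both accessions lose similarly little CO8 supports making the cross. The values remain apparent because inhibition is incomplete, and no established ROS EC50 shift can replace this measurement. Inhibition would be unnecessary if loss were negligible or the target trait were overall natural responsiveness.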